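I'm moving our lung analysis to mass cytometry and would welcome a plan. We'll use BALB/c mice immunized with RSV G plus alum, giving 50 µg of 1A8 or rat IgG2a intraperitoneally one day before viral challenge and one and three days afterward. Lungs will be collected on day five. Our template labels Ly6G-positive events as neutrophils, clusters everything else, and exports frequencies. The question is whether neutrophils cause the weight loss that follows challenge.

Change the template and add an eosinophil depletion group. Under these conditions, 1A8 lowers both neutrophils and eosinophils. About two thirds of the eosinophils carry low to moderate Ly6G, so your first gate can mislabel them and conceal their loss.

Cluster without Ly6G, which injected antibody can also mask. Mass cytometry has no side scatter, so find eosinophils by CD11b, Siglec-F and low CD11c, and check against cytospins from the same digest. Multiply each population's fraction of live cells by the total live lung cell count to get absolute numbers.

Give additional mice anti-CCR3 (6S2-19-4) or rat IgG2b, at 100 µg in 200 µL PBS intraperitoneally, the day before challenge and two days after. Calculate depletion as 100 × (1 − treated count / isotype count). Require unchanged neutrophils and an eosinophil loss no smaller than with 1A8.

Protection from weight loss by 1A8 alone supports neutrophil involvement. If both antibodies protect, leave that claim open and, as a first attempt to resolve it, compare 1A8 with isotype in mice lacking eosinophils.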